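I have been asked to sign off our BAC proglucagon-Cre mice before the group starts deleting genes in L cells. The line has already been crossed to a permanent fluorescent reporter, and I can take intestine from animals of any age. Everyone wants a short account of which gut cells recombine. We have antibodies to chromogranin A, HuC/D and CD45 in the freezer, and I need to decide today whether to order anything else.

Those antibodies recognise endocrine cells, neurons and leukocytes. But this driver also recombines in hormone-negative mesenchymal cells inside villi, which all three would leave unidentified. I cannot dismiss those cells, since they can apparently drive polyp growth when a tumour suppressor is deleted.

So I need GLP-1, vimentin and α-smooth muscle actin, because either mesenchymal marker alone misses some. I will use adults, as the labelling appears after birth. I will score lamina propria as thoroughly as epithelium, across many villi, then divide reporter-positive GLP-1 cells by all reporter-positive cells, stroma included, to get specificity.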